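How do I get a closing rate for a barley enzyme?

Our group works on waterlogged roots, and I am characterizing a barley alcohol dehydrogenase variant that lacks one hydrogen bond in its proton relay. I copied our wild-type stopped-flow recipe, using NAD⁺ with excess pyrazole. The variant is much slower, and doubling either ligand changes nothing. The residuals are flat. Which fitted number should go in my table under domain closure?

Possibly none of them yet. Your doubling test shows saturation, but bound pyrazole still has to deprotonate and form an adduct. A weakened relay can slow that first-order chemistry at any concentration. Watch tryptophan quenching with pyrazole, trifluoroethanol (no adduct) and caprate (already ionized), running wild type alongside. Closure that precedes binding must have the same constants with each, so a lone slow ligand is reporting its own chemistry. Tabulate closing and reopening constants from a global fit of the fastest ligand's traces, labeled as model-dependent. Support comes from one mutant, so verify that your fit reproduces steady-state dissociation constants.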